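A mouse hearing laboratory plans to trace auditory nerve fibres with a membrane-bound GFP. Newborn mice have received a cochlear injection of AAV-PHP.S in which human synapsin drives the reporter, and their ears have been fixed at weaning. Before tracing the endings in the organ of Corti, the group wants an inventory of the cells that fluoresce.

The usual approach trusts the promoter and inspects thin mid-modiolar sections, which scarcely sample inner hair cells. Yet this vector can label most of those cells in neonatally injected gerbils. Mice need their own check.

The number of cells sampled is roughly the row length captured divided by cell spacing. Cutting across the row captures only the section's thickness, whereas cutting along it captures an arc. Since the row winds around the modiolus, cut perpendicular to that axis, at around 220 µm to include the connected neurons. Counterstain both populations and calculate each one's GFP-positive share from confocal stacks.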